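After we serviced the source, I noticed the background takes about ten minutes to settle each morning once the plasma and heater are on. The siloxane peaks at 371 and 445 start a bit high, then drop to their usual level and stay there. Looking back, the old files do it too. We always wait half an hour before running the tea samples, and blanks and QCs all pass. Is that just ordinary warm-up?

Yes, that's ordinary warm-up. The peaks at 371 and 445 are protonated cyclic siloxanes, which are in nearly all laboratory air. They settle on the cool source and inlet overnight, then come off when the heater and plasma start, so the signal begins high and falls to its usual level.

Your old files show the same pattern, so the service didn't introduce it. The background settles in ten minutes, you wait thirty, and the blanks and QCs pass, which means there's nothing to fix and no reason to doubt the tea results.

Keep the half-hour wait and run as usual. If you like, save one of these start-up traces as a reference for the next service. It would only need another look if settling began to run past your waiting time, the final level kept climbing, or the blanks or QCs started to fail.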